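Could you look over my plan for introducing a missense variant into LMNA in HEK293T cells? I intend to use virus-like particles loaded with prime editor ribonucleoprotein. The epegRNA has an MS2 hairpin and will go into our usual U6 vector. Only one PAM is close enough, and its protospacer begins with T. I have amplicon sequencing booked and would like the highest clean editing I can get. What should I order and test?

Order the spacer as the exact 20 nucleotides before your PAM, with the T first and nothing ahead of it. Standard practice would add a G for U6, and that base usually mismatches the target. With particles like yours, this sacrifices roughly three- to fivefold in editing at some targets, where the T-initiated spacer does better. Very few sites support that number and targets differ, so I would check your locus as follows.

Order two more guides. In one, change the T to G and retain positions 2–20. The evidence is limited, but this seems to recover about as much editing as the native spacer. The other is the conventional 21-nucleotide, G-extended guide, which serves as your comparator.

Before submitting the oligos, look at how they will sit in the finished plasmid. Design programs, cloning overhangs and vectors can each add a G, which would turn your native guide into an extended one without your noticing.

Make all three particle batches side by side and concentrate them in the same way. Give your cells a dose series with replicates, matching volumes across batches. At 72 hours, take DNA for sequencing. Score the proportion of aligned reads that have your LMNA change and no indel, and rank the guides at doses where editing is still rising.

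Should every guide do badly, transfect separate wells with either guide plasmid or editor plasmid, add particles 24 hours later, and include a particles-only control. Improvement with the guide plasmid alone means that guide is in short supply. It won't distinguish poor loading from poor delivery or a short lifetime.

Then proceed with the better of your two 20-nucleotide guides. Drop the extended one unless it comes out ahead by more than your replicates differ.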